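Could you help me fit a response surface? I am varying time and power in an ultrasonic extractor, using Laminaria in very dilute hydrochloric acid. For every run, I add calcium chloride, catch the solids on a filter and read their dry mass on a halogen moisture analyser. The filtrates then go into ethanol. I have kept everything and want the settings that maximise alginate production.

Measure the sugars in your solids before fitting anything. The analyser also weighs fucoidan and salts, which may dominate after such gentle acid treatment, so you could end up optimising contamination.

Wash, dry, reweigh and hydrolyse both precipitates from each run alongside reference alginate, since calcium may miss some product. Determine fucose and both alginate uronic acids chromatographically. Model this response: 0.907 × recovery-corrected mannuronic plus guluronic acid mass ÷ dry seaweed mass.

Weight alone may run severalfold high. That estimate is poorly established, so assay every run instead of applying one correction.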